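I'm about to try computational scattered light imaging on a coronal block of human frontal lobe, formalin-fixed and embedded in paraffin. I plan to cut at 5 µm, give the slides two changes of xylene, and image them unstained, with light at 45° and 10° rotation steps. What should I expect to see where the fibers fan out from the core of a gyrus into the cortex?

That depends partly on something you're taking out of the sample before you look. How much an object scatters is set by how its refractive index differs from that of its surroundings, so even a cleanup that leaves the object intact may hide it.

For brain fibers, paraffin probably enhances that difference. After your xylene baths, expect a nearly clear section with a readable fan in the white matter core, giving way to noisy directions in the gray matter. It will look as though the fibers stop at the cortical border, but you couldn't infer that they do. A stain would bring some cortical orientations back, though not all.

To follow the fan farther, image the section before removing the paraffin. You should then get much brighter scattering and orientations on both sides of the border, although the cortical gain is known mainly from qualitative observation. Keep the drying temperature below the wax's melting point, wipe dust from the bare glass, and skip the solvents. Adjust the exposure on that slide, expecting it to be short, and use it for all 36 angles. Hold off on xylene until you've seen opposed peak pairs in the cortex and a similar pattern in the next section.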